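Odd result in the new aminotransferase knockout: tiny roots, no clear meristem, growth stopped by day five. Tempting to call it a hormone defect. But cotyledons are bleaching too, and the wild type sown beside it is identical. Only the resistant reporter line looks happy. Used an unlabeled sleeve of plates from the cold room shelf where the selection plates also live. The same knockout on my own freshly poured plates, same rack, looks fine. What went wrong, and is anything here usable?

Those were almost certainly selection plates. Wild type and knockout both bleached and stalled, the resistant reporter survived, and the knockout grows normally on your own medium. Kanamycin would fit, but check which marker the reporter carries.

Nothing from that sleeve is evidence of a hormone defect, so exclude all of it, including the reporter measurements, and discard the remaining plates or mark them as suspect. The seedlings on your fresh plates are usable, provided you have wild type on the same batch for comparison.

Otherwise, resow both side by side on labeled, antibiotic-free plates and measure roots at days five and seven. A normal-looking knockout could still hide a mild defect, as aminotransferases often overlap. If any affected seedlings are irreplaceable, move the greenest to plain medium today, though recovery is uncertain.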